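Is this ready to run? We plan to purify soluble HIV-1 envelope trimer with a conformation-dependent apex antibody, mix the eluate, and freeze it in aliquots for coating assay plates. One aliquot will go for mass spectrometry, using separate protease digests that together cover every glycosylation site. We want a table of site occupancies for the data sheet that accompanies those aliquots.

Most people would ask about missed sites, but your digests cover them all.

You do have a selective step ahead of a measurement, which misleads when the retained portion is taken to represent the starting material. In worm homogenates, a clearing spin can remove membrane-bound protein and make the animals seem to contain less of it. Similarly, your kind of antibody can put occupancy some 20 percentage points above that of secreted trimer overall, even away from the epitope. Describing that wider population calls for tag capture and size exclusion.

Your data sheet, however, describes the eluate itself. Trimers that miss the column never reach a tube or a plate, so they have no place in the table. Go ahead. At each site, divide the glycosylated signal by the sum of glycosylated and unglycosylated signals, and report the result for this antibody-purified lot.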